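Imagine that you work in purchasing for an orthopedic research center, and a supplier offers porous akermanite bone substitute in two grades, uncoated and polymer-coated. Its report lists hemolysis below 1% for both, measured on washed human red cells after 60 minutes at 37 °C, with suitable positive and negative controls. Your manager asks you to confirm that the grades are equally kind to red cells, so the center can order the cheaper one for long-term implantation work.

A quick sign-off would turn "alike for an hour" into "alike", and could buy you the more damaging product. With bare akermanite, expect something like a third of the cells to lyse by 24 hours in vitro, even when the early reading is clean. Coatings can reduce that a little or bring the reading close to zero. This report cannot distinguish those outcomes.

So what do you ask for? Request separate, equally loaded triplicates at 1 and 24 hours. Each time needs its own untreated cells, water-lysed cells and scaffold-only blanks. The supplier should subtract the blanks and divide the sample's rise above untreated cells by the water-lysed control's rise above them, then multiply by 100.

Ask also whether either grade removes hemoglobin from dilute lysate over a day. If it does, you want intact-cell counts.

We don't yet know which time better predicts harm in an implant, so keep both in the file. Tell your manager that equivalence hasn't been shown, and use the 24-hour figures to decide which grade goes on to further testing.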